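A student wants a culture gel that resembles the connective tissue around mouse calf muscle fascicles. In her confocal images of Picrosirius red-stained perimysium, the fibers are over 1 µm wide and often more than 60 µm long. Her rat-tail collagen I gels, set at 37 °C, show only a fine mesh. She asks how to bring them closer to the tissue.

What is the usual fix, and its flaw? Gelling at 4 °C enlarges fibers, but probably too little for perimysium.

What should she do instead? She should crowd the collagen into long, thick bundles with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, about 200 mg/mL final, for one hour at 37 °C. Evidence is limited, so she should measure the resulting fibers.

Would larger PEG work better? No. At equal occupancy it gives shorter, thinner fibers, possibly because viscosity hinders assembly. Uncrowded gels are finest of all.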